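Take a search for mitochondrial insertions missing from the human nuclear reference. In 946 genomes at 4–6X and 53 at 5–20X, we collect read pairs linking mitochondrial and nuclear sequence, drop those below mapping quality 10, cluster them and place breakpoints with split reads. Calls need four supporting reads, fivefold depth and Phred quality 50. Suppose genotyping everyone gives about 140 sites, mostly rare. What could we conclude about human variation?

I start with a mitochondrial fragment sitting in someone's chromosome. Library preparation gives me molecules spanning its junctions, but it can also join abundant true mitochondrial DNA to nuclear DNA by accident. Could that invent sites? Such chimeras land at scattered positions, so four independent reads agreeing on one locus would be unusual. Misalignment around mitochondrial copies already in the reference is more repeatable, but the mapping filter, clustering and split reads all work against it. To overturn the finding, most calls would have to be false, which seems unlikely. I would still inspect those next to reference copies.

Next I ask what gets left behind. Reads anchored in repeats fail the mapping filter, and very short insertions may never yield a mitochondrial mate. At 4–6X, a heterozygous insertion has only two- to threefold coverage, so some carriers miss the thresholds. Common insertions get many chances of discovery, while private ones get one. Genotyping everyone recovers some missed carriers, but cannot recover undiscovered sites. Could this make common insertions look rare? Even missing half the carriers would only move a 10% allele to about 5%, and the discovery loss acts against rare sites.

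I would conclude that people really do differ in their mitochondrial insertions, with roughly 140 detectable non-reference sites in this sample, mostly at low frequency, consistent with continuing transfer into the germline. The count is probably an underestimate, and individual genotypes and exact frequencies are less secure than the overall pattern. Junction PCR on a subset would quantify the remaining error.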